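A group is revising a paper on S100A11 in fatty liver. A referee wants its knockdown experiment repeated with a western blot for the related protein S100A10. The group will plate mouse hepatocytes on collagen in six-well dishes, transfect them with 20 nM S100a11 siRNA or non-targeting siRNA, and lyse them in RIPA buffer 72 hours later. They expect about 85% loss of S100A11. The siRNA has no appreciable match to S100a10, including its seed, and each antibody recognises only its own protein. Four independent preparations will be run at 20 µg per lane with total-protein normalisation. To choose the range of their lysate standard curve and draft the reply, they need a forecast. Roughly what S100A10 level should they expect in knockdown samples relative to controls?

The most direct way for S100A10 to fall would be for your siRNA to hit its transcript, but there is no appreciable match, even in the seed. An apparent fall could come from an antibody that also sees S100A11, and your antibodies' specificity removes that possibility. Transfection stress and three days on collagen can alter hepatocyte expression, but the non-targeting controls go through both.

That leaves a biological connection. Could losing S100A11 destabilise its relative? That happens with obligate partners, but these proteins mainly form their own homodimers, and S100A10 stability depends chiefly on annexin A2. S100A11 is best known for binding annexin A1. It can also interact with A2, so I might imagine its loss freeing some to protect more S100A10. However, that interaction depends on calcium, whereas S100A10 binds tightly and constitutively. There is little reason to think competition from S100A11 limits it in resting hepatocytes.

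Could S100A10 rise to compensate? Family resemblance and neighbouring genes do not by themselves create such feedback, and the proteins are not functionally interchangeable. An siRNA also leaves the locus intact. An indirect effect through lipid metabolism or stress signalling remains possible, but nothing you describe gives it a direction or size. Total-protein normalisation should be unaffected by losing 85% of one small protein.

I would therefore expect S100A10 at about 100% of control, with individual preparations perhaps reading 80 to 120%, assuming typical western blot variation. I am fairly confident of no substantial change, although four preparations cannot exclude a small one. Centre the standard curve on your usual load, with roughly 5 to 40 µg of control lysate, and draft the reply on the expectation that S100A10 is essentially unchanged.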